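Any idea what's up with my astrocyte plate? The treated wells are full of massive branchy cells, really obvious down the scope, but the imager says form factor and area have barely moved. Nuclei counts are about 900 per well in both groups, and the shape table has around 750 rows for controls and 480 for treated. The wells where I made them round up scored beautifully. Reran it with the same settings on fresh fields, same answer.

Your analysis is probably discarding the big branchy cells. About 83% of control nuclei get a shape row but only 53% of treated ones do, so you're likely measuring mostly cells that didn't respond. Rounded cells are easy to outline, so those wells wouldn't expose this, and fresh fields just repeat the bias.

Overlay the masks on a treated field and look at the nuclei without one. If the cells are outlined and then rejected, raise the maximum area and relax any shape filters. If they touch the edge, use a lower magnification or stitch fields. If faint processes are lost, lower the threshold and grow the masks from nuclei.

Reanalyse your saved images, aiming for high, similar retention in both groups. To check the fix, hand-trace cells from randomly chosen nuclei in both groups, so missed cells count too, and compare the treatment effect with the imager's. If the cells are too tangled to separate, measure skeleton length per nucleus and plate more sparsely next time.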